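A forest score of 40 on a consensus land cover map may mean patchy woodland, or it may mean that the source maps disagree. Ecologists who read it as percentage cover can mistake a species of poorly classified places for a lover of forest edges. Whenever unlike circumstances produce the same number, selecting on that number collects both.

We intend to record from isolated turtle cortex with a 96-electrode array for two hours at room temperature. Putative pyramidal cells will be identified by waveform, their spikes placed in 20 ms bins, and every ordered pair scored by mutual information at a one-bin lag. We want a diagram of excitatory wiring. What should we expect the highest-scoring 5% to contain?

This selection also rests on a value with two possible origins, so it may gather a mixture. A spike that raises the odds of another cell firing is our true woodland edge. A spike that lowers them is our disputed pixel, scoring the same for a different reason. Simulations suggest that the second kind can be plentiful among excitatory cells and is mostly unconnected. Suspect surplus edges in the diagram, although their share in turtle cortex must be measured.

Ecologists need field visits or finer images to separate their cases. We can use the data already in hand.

1. If timing is precise and delays vary, scan lags in roughly 1 ms bins and use each pair's cross-correlation peak, since a wrong lag can make excitation look negative. Try this untested combination in simulations first. Otherwise, keep the planned lag.
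2. Plot mutual information against correlation at that lag, and note the negative fraction of the top 5%.
3. Remove negative pairs without labelling them inhibitory.
4. Correct the remaining scores for background and draw the strongest as candidate synapses.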